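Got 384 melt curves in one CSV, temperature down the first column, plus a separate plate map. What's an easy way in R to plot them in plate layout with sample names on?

Use ggplot2 with facet_grid, after reshaping the curves to long format and joining the plate map by well. This assumes your curve columns are named A1 or A01 and so on, and the map has columns called well and sample.

```r
library(tidyverse)

clean_well <- function(x) {
  sub("^([A-P])0", "\\1", toupper(trimws(x)))
}

plate <- read_csv("plate_map.csv") |>
  transmute(well = clean_well(well), sample)

curves <- read_csv("melts.csv") |>
  rename(temp = 1) |>
  pivot_longer(-temp, names_to = "well", values_to = "signal") |>
  mutate(well = clean_well(well),
         row = factor(substr(well, 1, 1), levels = LETTERS[1:16]),
         col = factor(parse_number(well), levels = 1:24)) |>
  left_join(plate, by = "well")

p <- ggplot(curves, aes(temp, signal)) +
  geom_line(linewidth = 0.3) +
  geom_text(data = distinct(curves, row, col, sample),
            aes(x = -Inf, y = Inf, label = sample),
            hjust = -0.05, vjust = 1.3, size = 2, na.rm = TRUE) +
  facet_grid(row ~ col, drop = FALSE) +
  theme_bw(base_size = 8) +
  theme(panel.grid = element_blank(),
        panel.spacing = unit(1, "pt"))

ggsave("plate.pdf", p, width = 24, height = 16)
```

Open the PDF and zoom in, since 384 panels are unreadable in the plot pane. You can also search it for sample names.

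Depending on your files, you may want a few adjustments:

- If the map is a 16 by 24 grid with row letters first, insert `rename(row = 1) |> pivot_longer(-row, names_to = "col", values_to = "sample", values_transform = as.character) |> mutate(well = paste0(row, col)) |>` before the transmute line.
- If bright wells flatten everything else, run `curves <- curves |> mutate(signal = scales::rescale(signal), .by = well)` before plotting. Keep the raw version too, because rescaling makes noise in empty wells look like signal.
- If names are missing, `setdiff(curves$well, plate$well)` lists the wells that didn't match.
- If the export has instrument information above the column names, use the skip argument in read_csv. For semicolons and decimal commas, use read_csv2.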